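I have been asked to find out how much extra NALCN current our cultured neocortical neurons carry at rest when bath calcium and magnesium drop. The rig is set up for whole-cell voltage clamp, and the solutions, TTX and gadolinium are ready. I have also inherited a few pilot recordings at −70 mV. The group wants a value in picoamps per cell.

What catches my eye is the single voltage. In these neurons, low divalents can also recruit a voltage-dependent outward current that Gd³⁺ blocks. Near rest it would cancel part of NALCN's inward current, however many cells I patched. Evidence for it is limited, so I need to look myself.

In 1 µM TTX, I'll step from −100 to −50 mV without leak subtraction, in both baths, then repeat with 10 µM Gd³⁺:

D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].

If D is linear and heads for zero near 0 mV, the resting measurement stands. If it reverses far below that, I'll use −100 mV, where contamination appears minimal, and scale by driving force: 0.7 × D(−100). D(V)/V must level off at the most negative steps, or the answer is unresolved.

I'll report this rough estimate beside the measured D(−70). I mustn't call it an upper bound. Scaling assumes ohmic behavior, yet NALCN in cell lines can lose conductance with hyperpolarization, which would leave my number too low.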